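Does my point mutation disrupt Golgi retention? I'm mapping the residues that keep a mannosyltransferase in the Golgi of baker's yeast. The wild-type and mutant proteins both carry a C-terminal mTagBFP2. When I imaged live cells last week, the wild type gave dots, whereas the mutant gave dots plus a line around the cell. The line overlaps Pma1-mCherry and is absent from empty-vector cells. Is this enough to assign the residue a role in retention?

A surface line can come from mTagBFP2 itself, which intermittently adds plasma membrane signal to many organelle protein fusions in budding yeast. Next week your mutant might lack the line, or your wild type might have it. One comparison therefore cannot pin it on the mutation.

Pma1 overlap establishes the line's position, and the empty vector shows that it isn't autofluorescence. Neither tells you whether the enzyme would go there with another tag.

Swap in GFP on both alleles, leaving the promoter, linker, C-terminal position and copy number alone. Grow and image all four strains in parallel on a minimum of three days. For every session, work out the percentage of cells with a line in each strain.

You have evidence for a retention defect if the GFP mutant consistently shows more surface signal than the GFP wild type. If only blue constructs show it, the tag is the likely explanation.

The artifact's cause and frequency are unknown, so don't discard the mutant untested. GFP can misplace proteins too, which is why agreement between tags is more convincing than either alone.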